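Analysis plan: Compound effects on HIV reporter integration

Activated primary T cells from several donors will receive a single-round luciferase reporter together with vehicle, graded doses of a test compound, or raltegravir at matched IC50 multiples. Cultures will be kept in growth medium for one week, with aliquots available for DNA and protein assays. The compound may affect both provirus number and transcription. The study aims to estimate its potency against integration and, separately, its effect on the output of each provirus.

**Primary endpoint.** Potency will be fitted per donor to I(d,3)/I(0,3), where I(d,t) denotes integrated copies per cell at dose d on day t. Copies will be measured by nested Alu-LTR qPCR with a single-copy reference, because total DNA includes unintegrated forms.

**Reason for timing.** We will not wait for those forms to clear. Reporter-expressing cells appear to lose ground during expansion while silent proviruses are retained, which can conceal or reverse a silencing drug's inhibition of integration.

**Expression.** Day 3 luciferase, normalized to protein and then to vehicle, will be divided by the primary endpoint ratio.

**Selection check.** The same cultures will provide R(d) = I(d,7)/I(d,3). If R(d)/R(0) increases with dose, day 7 results will be reported only as describing surviving proviruses. Late data will be accepted for potency if retention is similar across doses. Raltegravir will represent reduced integration alone, with caution at high doses.

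**Limitations.** Support for outgrowth is indirect and comes from few donors. Days 2 and 4 will be sampled to test whether the early estimate is stable.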